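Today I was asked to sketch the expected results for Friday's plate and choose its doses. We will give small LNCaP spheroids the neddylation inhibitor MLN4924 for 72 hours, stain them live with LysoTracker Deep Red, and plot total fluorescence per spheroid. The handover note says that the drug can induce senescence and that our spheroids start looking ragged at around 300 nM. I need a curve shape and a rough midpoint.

The detail that matters is that we plot the total for a whole spheroid. Deep Red sits in the living outer layers, so I am effectively predicting how much viable tissue remains. Senescence tempts me to draw a hump at a few hundred nanomolar, but arrest should raise mean intensity only slightly while the controls keep growing. I will draw a falling sigmoid with no peak.

I also shouldn't hold the line at 100% until the spheroids fray. The midpoint can lie severalfold below visible damage, so my guess is 100 nM or somewhat less, close to wherever ATP halves. Threefold dilutions from 3 µM to about 1 nM should cover both plateaus.

I'll load 20 nM dye, fix the reading time where uptake levels off, probably near eight hours, and normalize to vehicle. Afterward I'll measure ATP in those wells and look for an EC50 within twofold. The evidence covers few lines and only two to four days of treatment, so I would recheck before extending this prediction to longer exposures.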